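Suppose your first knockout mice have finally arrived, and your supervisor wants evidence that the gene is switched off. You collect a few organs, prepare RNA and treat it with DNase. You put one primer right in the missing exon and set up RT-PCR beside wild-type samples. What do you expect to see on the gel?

Most people predict empty knockout lanes. Yet a real null can give a full-sized band, as happens with mouse Rap1a. Spliced messages sometimes get pasted back into the genome, and these retrocopies can keep both primer sites. When they are transcribed, neither DNase nor a no-RT control exposes their RNA. So search the genome with your spliced sequence before predicting anything. If you find intronless copies, clone the knockout band, sequence several clones and match each to its locus. We don't know how often this affects experiments, so check your own gene.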